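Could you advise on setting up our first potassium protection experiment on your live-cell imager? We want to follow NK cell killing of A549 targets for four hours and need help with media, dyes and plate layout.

Compare 5, 25, 50 and 90 mM potassium, replacing NaCl with KCl to keep osmolality constant.

- Use phenol red-free custom RPMI with 5% serum at 37 °C and 5% CO2, or homemade HEPES saline containing calcium, magnesium, glucose and serum without CO2.
- Seed 10,000 A549 cells per well overnight in a 96-well plate. Label with CellTracker Deep Red, wash, and add 100 nM SYTOX Green.
- For each medium, run triplicates of targets alone, NK cells alone, 2:1 and 5:1 cocultures, and detergent-lysed targets. Fill edge wells with buffer.
- Image at 10× every ten minutes, counting SYTOX-positive targets.

High potassium can also affect NK cells, so check CD107a degranulation in each medium before attributing protection to the targets.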